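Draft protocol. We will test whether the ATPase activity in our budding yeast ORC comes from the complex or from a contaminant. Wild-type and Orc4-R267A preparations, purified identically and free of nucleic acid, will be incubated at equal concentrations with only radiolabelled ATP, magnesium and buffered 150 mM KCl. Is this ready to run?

Comments. The plan trusts a mutation to remove one activity, and shared parts often make mutations remove two. YAP S94A, made to lose the partner TEAD, also weakens association with SRF. Likewise, R267A loses ATP-stimulated origin binding in stringent gel shifts, which is why origin-bound samples call for wild type with ATPγS.

That second defect needs DNA in order to matter, and these tubes contain none. The mutant is a suitable control, so proceed.

1. Sample both reactions and a protein-free blank over time.
2. Subtract the blank and compare initial rates.
3. Assign the activity missing from the mutant to ORC, and treat any remainder as possible contamination.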